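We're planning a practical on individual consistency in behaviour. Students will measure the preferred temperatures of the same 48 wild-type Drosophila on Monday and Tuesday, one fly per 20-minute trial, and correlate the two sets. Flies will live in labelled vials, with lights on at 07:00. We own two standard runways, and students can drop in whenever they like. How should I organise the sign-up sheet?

Look first at how much of the day your repeated measurements will occupy. When a trait follows the clock, retesting subjects in the same widely spaced slots can manufacture consistency, while shuffling the slots can bury it.

Each runway would be busy for over eight hours, and flies choose warmer places as their day advances. A fly booked late on both days would look reliably fond of heat. Students couldn't tell how much of their correlation belonged to the animals and how much to the sheet.

Shorter trials remove most of this difficulty. Although groups customarily get 20–30 minutes, an individual settles in about three, and reading it then gives nearly what you'd get after 10–20. Individual choices measured this way do tend to be similar on consecutive days.

Offer only 14:00 to 16:00 on both days, divided into five-minute slots, which gives 24 flies per runway. In each slot, the student leaves one fly undisturbed for three minutes, takes a single temperature reading at its position, retrieves it and rechecks the gradient. Draw a fresh random order for Tuesday.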